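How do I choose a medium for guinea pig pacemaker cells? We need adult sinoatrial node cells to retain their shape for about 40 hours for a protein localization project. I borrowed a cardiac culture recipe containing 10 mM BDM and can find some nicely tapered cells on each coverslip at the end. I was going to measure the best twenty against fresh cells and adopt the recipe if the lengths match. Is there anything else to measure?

Count every cell in random, wide fields at 0 and 40 hours, and calculate 100 × elongated cells / all cells, with rounded ones in the total. Your best twenty could match fresh cells perfectly even after most of the coverslip has deteriorated. Also trace midline lengths, say whether those include rounded cells, and track cells per field for detachment.

There is reason to doubt your recipe. Adult mouse node cells tend to become shorter and rounder in BDM, much as they do with nothing added, while a handful stay handsome. For mice, 20 µM (S)-nitro-blebbistatin protects both length and the proportion of spindles. Ordinary blebbistatin at around 6.5 µM protects length but lets that proportion slip a little.

Treat those as starting candidates, since the evidence is narrow, results are mixed between labs, and guinea pigs may need different doses. Divide each of about three pilot isolations among the three supplements and an unsupplemented control. Use the decline and its variability to size the final comparison, then choose the medium that holds both measures.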